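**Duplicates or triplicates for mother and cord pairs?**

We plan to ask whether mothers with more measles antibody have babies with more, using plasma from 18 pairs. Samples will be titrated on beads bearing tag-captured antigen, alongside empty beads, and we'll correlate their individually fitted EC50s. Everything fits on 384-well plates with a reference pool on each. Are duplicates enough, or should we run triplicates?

**Best answer**

Plate drift is the usual worry, but your reference pool lets you track that.

I'd look instead at scoring every curve relative to its own maximum. Doing so erases differences in amplitude, and no amount of replication restores them. Here, a cord sample with a low plateau would be overrated against one with a high plateau, which could blur a real relationship with the mothers.

Plasma plateaus on such beads can differ by orders of magnitude, for unknown reasons. Near-plateau signal can then track antibody level much better than EC50 does, though this rests on one assay format.

So settle the readout first. Titrate a weak-to-strong subset and overlay the unscaled curves. If heights differ widely, use the empty-bead-subtracted area over a common log-dilution range, or the log antigen-to-empty ratio at 1/100. Check it against an independent quantitative assay, then let that readout's replicate scatter decide whether you need a third well.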